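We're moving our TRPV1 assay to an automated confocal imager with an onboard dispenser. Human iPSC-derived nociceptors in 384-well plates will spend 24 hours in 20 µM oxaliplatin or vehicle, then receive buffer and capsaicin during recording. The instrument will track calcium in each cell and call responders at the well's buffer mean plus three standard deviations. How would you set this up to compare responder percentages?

Add 3 µM tetrodotoxin to the recording solutions for both groups. With one line and pipetting setup, your treatment is known to make some neurons respond to buffer, which raises that threshold and masks any capsaicin responses underneath. Be prepared for this with your dispenser too. Tetrodotoxin eliminates the buffer responses while preserving TRPV1 responses.

Reanalysis is a serviceable alternative, with an unproven yield of recovered responders. If you omit the blocker and see real buffer transients, cap thresholds at one preset value between untreated buffer noise and clear capsaicin signals, and report cells crossing it after buffer separately.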